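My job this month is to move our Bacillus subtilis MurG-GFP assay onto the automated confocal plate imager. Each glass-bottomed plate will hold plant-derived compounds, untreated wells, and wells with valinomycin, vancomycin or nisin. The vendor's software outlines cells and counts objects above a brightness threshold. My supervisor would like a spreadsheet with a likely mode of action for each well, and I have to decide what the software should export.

Export three measurements per cell: large foci, small foci and cytosolic intensity. That is my recommendation, with a separate, lower detection threshold for small foci, set on untreated cells.

A single bright-object count would lump my controls together. I might have expected valinomycin to release MurG, but the protein apparently binds without a potential and stays with fluid membrane domains. Depolarization clusters these, leaving large foci among surviving small ones. Vancomycin also gives large foci but removes the small ones, while nisin adds cytosolic signal. The distinguishing information is exactly what a high threshold discards.

Before running plates, I need doses that cut exponential growth by 50–70% without lysis. Valinomycin needs high potassium, so I will begin around 10 µg/mL with 300 mM KCl and include KCl-only wells. Cultures will grow in rich medium at 30°C and be dosed near OD600 0.3, since the starting pattern varies with growth phase.

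I will stagger additions so that every well is imaged at 10 and 30 minutes. Otherwise, late valinomycin wells could lose enough small foci to resemble vancomycin. Cells that have lost phase density must be excluded, so I need a phase channel. Parallel DiIC12 wells should show similar domain clustering.

Each candidate then gets two follow-ups. For depolarization I need both DiSC3(5), which compounds can interfere with, and GFP-MinD, which some non-depolarizing drugs also disturb. For wall synthesis I will superimpose GFP-MreB frames 30 seconds apart and ignore clusters, which can be static from membrane effects alone. Complete overlap of the unclustered, membrane-bound signal indicates arrest. Vancomycin and nisin should stop it, and valinomycin should not.

Only those follow-ups will fill the mechanism column. The MurG categories are qualitative and based on a single drug per class, so I will first check by eye that this imager separates the references.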